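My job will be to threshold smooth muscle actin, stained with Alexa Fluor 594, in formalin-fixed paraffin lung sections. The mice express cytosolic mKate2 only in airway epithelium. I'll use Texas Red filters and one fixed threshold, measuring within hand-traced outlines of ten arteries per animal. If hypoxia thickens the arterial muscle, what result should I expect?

There's an older label under my stain, and rough handling often leaves enough of an abundant signal to detect. Even ubiquitin's supposedly fragile link to cysteine can be identified by mass spectrometry after boiling and digestion.

Likewise, mKate2 can still fluoresce after fixation, embedding and dewaxing, so my airways may well glow beside the dye. That would inflate a whole-field measurement.

To inflate mine, though, expressing cells would have to lie inside the outlines, and arteries contain no airway epithelium. Nor can bright cells elsewhere shift a fixed threshold. I expect more actin-positive area per artery after hypoxia. I'll keep the dye, measure as planned and compare the animals' means.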